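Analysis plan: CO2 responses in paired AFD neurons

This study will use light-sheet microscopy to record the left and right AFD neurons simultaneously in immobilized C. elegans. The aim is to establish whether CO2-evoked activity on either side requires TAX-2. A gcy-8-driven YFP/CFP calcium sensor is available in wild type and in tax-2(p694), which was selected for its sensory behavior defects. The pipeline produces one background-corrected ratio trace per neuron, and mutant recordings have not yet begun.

Add the null tax-2(ot25), image it alongside p694, and test each response phase on its own. Because p694 alters a promoter, its behavioral defects do not establish complete loss of function in AFD. It strengthens the late rise, whereas the null removes it, so p694 alone would give the wrong answer about that phase. Neither mutation eliminates all activity.

**Strains.** Introduce the identical sensor into ot25 and verify both alleles by sequencing. Retain weakly fluorescent progeny for genotyping, since the null lowers gcy-8 activity. The p694 strain supplies a comparison at normal brightness.

**Acquisition.** Quantify baseline fluorescence in every genotype. Extend exposures for ot25, taking fewer planes if necessary, and pair each mutant with wild types acquired identically. Collect roughly 10–20 animals per genotype on several days. Apply 3% CO2 in 21% O2 for three minutes, and include mock gas changes.

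**Outcomes.** Compute (Rf − R0)/R0 from mean YFP/CFP in these windows, adjusted beforehand to wild-type timing in this chamber.

| Phase | R0 | Rf |
|---|---|---|
| Initial dip | 30–10 s before CO2 on | 10–30 s after CO2 on |
| Late rise | Final 30 s before CO2 on | Final 30 s of CO2 |
| Removal spike | 16–8 s before CO2 off | 8–16 s after CO2 off |

A pulse average would let the dip offset the rise. An overall maximum would report the spike, ordinarily three to four times the rise. Compare genotypes for each side, keeping the animal as the unit of replication.

**Interpretation.** Declare a phase absent only where a change of wild-type size would exceed mock-switch noise in that genotype. Give greatest confidence to defects found in both mutants, and treat activity persisting in ot25 as suggesting another pathway. Report disagreements without assigning a cause, because residual expression, other neurons, genetic background and sensor level all remain possible. AFD-specific rescue would help test these, provided its promoter is checked for activity in the null.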